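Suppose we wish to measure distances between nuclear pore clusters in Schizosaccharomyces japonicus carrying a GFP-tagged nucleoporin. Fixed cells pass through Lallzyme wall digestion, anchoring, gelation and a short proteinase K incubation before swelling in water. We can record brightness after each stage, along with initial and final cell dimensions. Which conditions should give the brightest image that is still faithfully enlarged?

A wall-free cell follows the gel only once its protein network is sufficiently cut. As a bookkeeping model, call the required cutting T, the contribution of Lallzyme's contaminating protease L, and that of proteinase K simply K. Uniform expansion requires L + K ≥ T.

Proteolysis also threatens GFP, so we lower K until the sum barely reaches T. Adding PMSF during wall digestion now pushes L toward zero, leaving K < T. Cells consequently remain small or deform. We must therefore keep L and find brightness elsewhere.

Final signal is the product of the fractions surviving each stage. Two changes raise that product while permitting expansion. Omitting detergent before wall digestion avoids a direct loss and may restrict protease access to GFP. Adding 0.05% fresh glutathione during gelation scavenges damaging radicals.

It remains to set K. Start at 3 U/ml of measured activity for 30 minutes at 37°C, and select the lowest dose that enlarges cells and nuclei about fivefold. The role of L is inferred from S. pombe, so test it in S. japonicus with and without PMSF.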